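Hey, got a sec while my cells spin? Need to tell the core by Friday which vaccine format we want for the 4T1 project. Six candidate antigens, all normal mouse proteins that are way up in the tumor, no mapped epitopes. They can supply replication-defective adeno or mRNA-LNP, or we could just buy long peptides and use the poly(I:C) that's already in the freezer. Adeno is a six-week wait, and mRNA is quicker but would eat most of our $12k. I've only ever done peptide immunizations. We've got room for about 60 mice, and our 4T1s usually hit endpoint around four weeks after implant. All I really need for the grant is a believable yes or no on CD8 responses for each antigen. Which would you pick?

I'd pick mRNA-LNP, provided the quote covers all six and leaves enough for readout peptides and mice. Full-length antigen lets the mouse choose the epitopes. Long peptides mean guessing or tiling six proteins, and often favor CD4 responses, so negatives would be hard to believe.

Use tumor-free BALB/c mice, since 4T1 gives you little time and heavy myeloid suppression. Six per antigen plus six irrelevant mRNA controls makes 42, leaving 18 for repeats and an AH1 peptide positive control. Give 5 µg intramuscularly on days 0 and 21, and take spleens on day 28.

Screen by IFNγ ELISPOT with 15-mers overlapping by 11, then confirm CD8 involvement by intracellular staining. Price those peptides before Friday, because six libraries could rival the vaccine bill. Predicted Kd, Dd and Ld binders are much cheaper, though they weaken a negative. These are self proteins, so expect some negatives from tolerance, and report them as undetected with this platform.

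If the total is too high, ask for a smaller prep, as about 100 µg per antigen covers the first round. Failing that, take adeno if it's cheaper and the grant can wait, since it primes CD8 cells very well with one dose. I'd use peptides with poly(I:C) only if neither fits.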